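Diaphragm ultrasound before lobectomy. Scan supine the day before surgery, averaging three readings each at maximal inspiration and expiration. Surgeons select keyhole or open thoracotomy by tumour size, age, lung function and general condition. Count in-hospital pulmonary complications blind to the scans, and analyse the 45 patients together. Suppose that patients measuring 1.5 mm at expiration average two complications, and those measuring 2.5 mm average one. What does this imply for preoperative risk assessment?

Let's start with the mechanism. A thin diaphragm suggests less reserve for deep breathing and coughing, so we can see how retained secretions, atelectasis and pneumonia might follow.

Now let's draw a second route, through the operation. If patients with thin diaphragms more often had thoracotomy, could pooling create our gap? Suppose, roughly, that open surgery adds half a complication per patient. Even a 40 percentage point excess of thoracotomies in the thin group gives us only 0.2 of the one-complication difference. We would need both a large surgical effect and a very lopsided allocation. Large tumours could link wasting with open surgery, but age, poor lung function and frailty generally push surgeons towards keyhole surgery, which would shrink our gap. So the choice of operation is an unlikely explanation, and we can check by marking it on the scatter plot.

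We can therefore read a thinner expiratory diaphragm as a marker of higher pulmonary risk, with about twice as many complications at 1.5 mm as at 2.5 mm here. That makes the scan a promising way to flag patients for physiotherapy and closer monitoring, although 45 patients won't give us a firm cutoff or establish how much it adds to age and spirometry.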